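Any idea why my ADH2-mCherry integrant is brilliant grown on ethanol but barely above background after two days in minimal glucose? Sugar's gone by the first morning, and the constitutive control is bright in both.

Most likely it's the promoter. ADH2 can be strong on ethanol yet weak after glucose runs out in minimal medium, even with buffer, possibly because protein synthesis slows before it starts. Your control could have made its mCherry earlier. For two-day batches, try SSA1, which rises across the diauxic shift, checking for early leakiness. HXT7 suits one-day batches.

Unbuffered medium can also fall below pH 3 and stall cells, so check the pH and whether OD rises after the first morning. Then split a freshly depleted culture into untreated, buffered (100 mM MES, pH 6), supplemented (1% yeast extract, 2% peptone) and both. Rescue by buffer points to acidity, while rescue by supplements suggests nutrient limitation, possibly an auxotrophic requirement. Use baffled flasks a fifth full, since respiration and mCherry maturation need oxygen, and wash cells before reading.

To keep ADH2, try starting with 0.5% glucose plus 2% ethanol, or transfer into your working ethanol medium.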